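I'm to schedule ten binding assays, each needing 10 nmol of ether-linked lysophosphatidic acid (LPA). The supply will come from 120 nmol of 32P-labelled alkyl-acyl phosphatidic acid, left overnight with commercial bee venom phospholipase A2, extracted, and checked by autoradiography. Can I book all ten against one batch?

This budget assumes that a product can sit with an active catalyst and react no further. Yet other susceptible groups may be attacked, shrinking the supply. In crystallography, a kinase meant for one peptide probably also modifies its linker, which can then bind in the peptide's place.

My enzyme preparation can make monoglyceride, probably by phosphatase action on LPA. That removes the label, so I could see one clean spot, with no precursor, and still have too little LPA mixed with an unsuspected lipid. I can't predict the loss for this lot.

Before booking, I'll run a time course and an enzyme blank, following released phosphate and staining a neutral-lipid plate with primuline. I'll choose the shortest adequate digestion, purify the LPA, and divide its counts by the decay-corrected specific activity. Each measured 10 nmol earns one booking.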